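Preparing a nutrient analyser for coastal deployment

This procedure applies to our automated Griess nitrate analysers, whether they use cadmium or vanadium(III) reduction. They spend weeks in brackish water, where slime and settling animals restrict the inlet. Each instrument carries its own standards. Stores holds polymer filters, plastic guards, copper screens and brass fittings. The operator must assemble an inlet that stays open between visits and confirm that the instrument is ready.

Common practice is to fit a copper screen and trust the onboard calibration. However, leached copper can remove a fifth to nine-tenths of the signal, and onboard standards that bypass the inlet never encounter it. The likely agent is Cu(I), which breaks down the diazonium intermediate before colour develops, although this explanation remains an inference.

1. Build the inlet from a 0.45 µm polyethersulfone filter, a plastic holder and a plastic guard. Exclude copper, brass, bronze and copper paint from its surroundings. This step matters most, and no safe spacing is known even for ventilated guards.
2. Schedule filter changes and confirm the interval on site. Consider mechanical cleaning or micropatterned surfaces if growth persists, since neither relies on releasing metal.
3. Test any proposed biocidal part against an all-plastic inlet, using the same fresh site water, the full tidal salinity range and realistic standing times. Compare the percentage bias, 100 × (candidate/plastic − 1), with replicate scatter. Site water is essential for cadmium instruments because its thiols and chloride apparently stabilise Cu(I). Clean standards and Cu(II) spikes can pass a faulty design. Vanadium reagent makes Cu(I) itself and suffers from about 2 µM copper, which mesh can supply within minutes.
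4. Challenge any copper part with nitrate in artificial seawater containing 8 mg/L glutathione. This provides the thiol that clean standards lack, and humic acid is no substitute. Do not waive the test because the cadmium column is copperised. That coating is protected by the cadmium corroding first.
5. After installation, take bottles away from the inlet at the moments the analyser samples. Look for a deficit that changes with salinity, because plausible tidal cycles do not establish accuracy.
6. Replace an inlet that causes bias. A constant multiplier cannot repair a varying loss, and masking additives and chloride-free reagents are unproven.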